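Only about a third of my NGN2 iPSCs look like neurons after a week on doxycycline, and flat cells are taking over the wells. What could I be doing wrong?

Most likely you have a mixed population, in which cells with absent or silenced NGN2 keep dividing and overrun the neurons. Check your reporter or stain for NGN2 after 24 to 48 hours of dox.

- If expression is patchy, reselect, sort, or thaw an earlier passage. If your construct carries puromycin resistance, select on days 1 to 3 at around 1 µg/mL, confirmed by a kill curve.
- If it is uniformly weak, use fresh dox at 2 µg/mL, replaced daily.
- If it is strong, check your plating. Seed single cells from undifferentiated cultures into N2 induction medium, since clumps and pluripotency medium hinder conversion.

To clear remaining dividers, add 1 to 2 µM Ara-C for 24 to 48 hours around day 4. If they keep returning, pick a clone that induces uniformly.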